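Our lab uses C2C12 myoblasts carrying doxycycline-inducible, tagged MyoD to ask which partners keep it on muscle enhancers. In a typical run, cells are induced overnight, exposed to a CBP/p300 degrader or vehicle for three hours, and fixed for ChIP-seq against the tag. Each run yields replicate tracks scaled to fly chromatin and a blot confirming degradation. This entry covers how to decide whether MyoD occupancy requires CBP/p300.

Peak height arises from both the amount of MyoD and how well each molecule binds. Brief CBP/p300 degradation can increase transgene expression, so steady peaks may hide weakened binding. The increase is known from only one cell line, so test for it here.

1. Quantify nuclear tagged MyoD by immunoblot in both arms on the ChIP schedule, because fly chromatin cannot correct for extra protein.
2. If levels differ, vary doxycycline in the degrader arm until it matches vehicle, preferably near physiological expression. This is the essential step, because saturable or cooperative binding makes correction by division unreliable.
3. Perform ChIP at those doses and recheck MyoD and depletion in the same harvest, because induction varies between batches.
4. Score previously p300-rich and p300-poor sites separately, because redistribution can make peak counts misleading.
5. Confirm with a catalytic inhibitor, measuring MyoD again because inhibitors can also shift expression.

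Call CBP/p300 largely dispensable for maintaining occupancy over those three hours only if signal persists with matched MyoD and verified depletion.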